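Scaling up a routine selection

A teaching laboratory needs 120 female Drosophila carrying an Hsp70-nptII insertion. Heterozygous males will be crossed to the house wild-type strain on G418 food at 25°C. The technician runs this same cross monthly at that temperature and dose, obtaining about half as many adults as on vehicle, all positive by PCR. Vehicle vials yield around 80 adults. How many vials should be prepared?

Selection with an Hsp70-driven marker fails when uninduced expression is too low to protect carriers. This is a particular concern for hph with hygromycin B, and can affect blasticidin resistance at some insertion sites. Such lines call for heat shocks during development, calibrated alongside the dose.

Here the monthly cross already settles the matter. Half the offspring inherit the insertion, about half survive, and the survivors are carriers. Basal expression is therefore sufficient for this marker, site, background and dose, and the usual procedure at 25°C should be retained.

The expected number of carrier females per vial is the vehicle yield multiplied by one quarter and by the fraction of carriers surviving. With that fraction close to one, each vial supplies about 20, so six vials meet the target. Preparing eight or nine allows for infertile crosses and missed virgins.

Use the established G418 concentration, add three pairs per vial, remove the parents after a week and collect through day 21. Include the customary vehicle and wild-type controls to check the new batch of food.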